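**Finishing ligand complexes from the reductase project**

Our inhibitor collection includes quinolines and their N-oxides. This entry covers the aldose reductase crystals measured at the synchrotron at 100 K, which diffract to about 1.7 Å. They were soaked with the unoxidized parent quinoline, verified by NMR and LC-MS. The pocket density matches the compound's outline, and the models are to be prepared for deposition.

1. Confirm which compound was soaked. Quinoline N-oxides warrant a connectivity check because their oxygen can move to carbon, apparently during X-ray exposure. The parent has no such oxygen, so no isomer comparison is needed.
2. Generate restraints from the supplied structure, since nothing here puts its bonding in doubt.
3. Fit the ligand into the difference density and refine normally, checking orientation and contacts to catch ordinary fitting errors.
4. Inspect the residual map and deposit the parent quinoline, because the chemistry and density agree.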